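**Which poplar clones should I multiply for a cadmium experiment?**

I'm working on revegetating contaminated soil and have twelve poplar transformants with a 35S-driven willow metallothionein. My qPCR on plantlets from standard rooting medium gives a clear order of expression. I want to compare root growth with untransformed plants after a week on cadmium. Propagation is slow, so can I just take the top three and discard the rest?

Hang on to all twelve until you have measured them on cadmium. "Constitutive" doesn't guarantee that a transcript survives treatment. If transcription slows or the RNA decays faster, your best clones could be weak expressers just when protection is needed, and you might dismiss a useful gene.

Put each clone, plus untransformed plants, on medium with and without your assay dose. Sample roots during that week, with at least three independent pools per combination. Check that cadmium doesn't shift your reference genes, then subtract their mean Ct from the transgene Ct. **Multiply the clones for which this ΔCt is smallest on cadmium.**

Also work out 2^−(treated ΔCt − untreated ΔCt), the fraction retained, and show it next to root growth. Around one means steady expression.

If just one clone drops by more than replicate scatter, suspect the insertion and use another. If several do, suspect the construct, and don't treat unimproved growth as a verdict on the gene. An unrelated reporter with the same promoter and terminator helps locate the cause.

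Evidence for such losses is limited and concerns salt, so redesign nothing unless you see one.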